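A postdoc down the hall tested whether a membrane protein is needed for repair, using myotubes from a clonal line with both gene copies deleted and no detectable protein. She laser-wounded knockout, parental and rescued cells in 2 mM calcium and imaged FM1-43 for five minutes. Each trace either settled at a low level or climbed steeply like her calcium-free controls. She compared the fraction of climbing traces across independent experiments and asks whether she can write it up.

She can go ahead with that analysis. Brief dye recordings become misleading when a knockdown is partial, probably because cells retain different amounts of protein. Roughly half the traces can then be impossible to call. In that situation, one maps the cells on a gridded dish and scores which remain an hour after injury, introducing the shRNA after differentiation starts if depletion blocks fusion, as annexin depletion can. Even then, results vary among labs, and the endpoint needs checking against unwounded neighbors and a viability stain.

Her knockout has no residual protein to vary, and her traces fall into two clear groups. There is no undecided population for a later photograph to resolve, so dye kinetics answer her question.

For each line and experiment, she should divide the number of continuously rising traces by the number of wounded cells, then compare lines using experiments as the replicates. Showing individual curves beside the calcium-free controls will let readers check the separation. The rescued line tests whether any defect is due to the deleted gene.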